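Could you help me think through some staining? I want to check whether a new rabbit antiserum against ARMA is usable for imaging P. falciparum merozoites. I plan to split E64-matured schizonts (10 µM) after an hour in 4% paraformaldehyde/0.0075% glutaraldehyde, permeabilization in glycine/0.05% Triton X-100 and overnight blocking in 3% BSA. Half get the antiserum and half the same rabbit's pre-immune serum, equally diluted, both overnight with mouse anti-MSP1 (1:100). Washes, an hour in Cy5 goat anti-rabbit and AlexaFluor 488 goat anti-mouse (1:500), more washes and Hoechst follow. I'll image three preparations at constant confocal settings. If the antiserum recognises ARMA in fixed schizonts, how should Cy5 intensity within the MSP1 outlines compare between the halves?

My first thought is that the anti-rabbit secondary could stick to fixed, permeabilized parasites and pass for ARMA. However, both halves get the same secondary, so any sticking, or recognition of the mouse antibody, should add equally to both. It would have to be bright enough to swamp specific staining, which I think unlikely at 1:500 after overnight blocking and washing. Autofluorescence is also shared, and should be slight in the far red with so little glutaraldehyde and a glycine quench.

I also wonder about naturally parasite-reactive antibodies in whole rabbit serum. The same animal's equally diluted pre-immune serum accounts for those. Immunization could add off-target antibodies, so a brighter signal would not by itself prove specificity, but that does not alter the prediction if ARMA is recognised.

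I therefore expect Cy5 intensity within the MSP1 outlines to be clearly higher with the antiserum in all three preparations, with dim background in the pre-immune half and similar MSP1 staining in both. The signal need not fill each outline evenly, and its fold increase will depend on titre and dilution. I would run the comparison as planned, setting the detector so that the antiserum half does not saturate.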